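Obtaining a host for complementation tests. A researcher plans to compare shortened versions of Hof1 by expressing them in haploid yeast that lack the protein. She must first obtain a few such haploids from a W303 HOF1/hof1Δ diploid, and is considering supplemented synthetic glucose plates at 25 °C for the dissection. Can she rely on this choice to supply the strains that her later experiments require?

The usual first attempt, YPD at 25 °C, can kill every hof1Δ spore in W303 and leave no host to transform. Her alternative is dependable for this strain, so the answer is yes. Although the reason is unknown and an individual spore may still fail, most grow on synthetic medium at that temperature. She should dissect about ten tetrads directly onto supplemented synthetic plates with 2% glucose and genotype the colonies, expecting the mutants to be smaller. Because they grow extremely slowly on YPD, she should keep her hosts on synthetic medium at 25 °C.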